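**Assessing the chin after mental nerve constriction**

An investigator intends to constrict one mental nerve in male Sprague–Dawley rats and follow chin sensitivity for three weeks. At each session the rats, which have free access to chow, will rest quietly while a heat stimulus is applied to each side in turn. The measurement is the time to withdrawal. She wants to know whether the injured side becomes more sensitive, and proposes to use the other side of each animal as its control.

A withdrawal latency records how long the skin is warmed before the animal moves away. Animals differ in their general responsiveness, so measuring both sides in one session and subtracting removes much of the variation between individuals. The subtraction is informative as long as the uninjured side provides a sound reference.

That condition fails when fasted rats are probed with von Frey filaments while eating from the tester's hand. After unilateral mental nerve constriction, their uninjured side's mechanical threshold rises while the injured side's stays stable, producing a gap that resembles hypersensitivity. Such experiments need filaments reaching 40 g and a comparison of each side with its own baseline and shams.

This investigator, however, is applying heat to fed, resting rats. Under those conditions the uninjured side remains a usable control after constriction, and her proposed design is appropriate.

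She should subtract the uninjured latency from the injured latency for each rat at each session, analyse these paired differences over time, and interpret a reliably shorter latency on the injured side as heat hypersensitivity.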